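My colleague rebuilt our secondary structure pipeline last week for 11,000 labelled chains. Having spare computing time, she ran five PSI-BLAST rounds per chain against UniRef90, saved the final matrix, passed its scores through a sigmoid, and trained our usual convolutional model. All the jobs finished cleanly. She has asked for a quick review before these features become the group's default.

The extra rounds may have cost her two or three points. Iterating gathers remote family members that can differ locally in structure, probably making the profile less informative about the query. I recommend stacking the log-odds from rounds 1 and 2, obtained using `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` with `-out_ascii_pssm`. Keeping those 40 values raw may also help slightly, because the sigmoid makes large scores nearly identical. Since findings vary among groups, she should train both versions with several seeds and let validation accuracy decide.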